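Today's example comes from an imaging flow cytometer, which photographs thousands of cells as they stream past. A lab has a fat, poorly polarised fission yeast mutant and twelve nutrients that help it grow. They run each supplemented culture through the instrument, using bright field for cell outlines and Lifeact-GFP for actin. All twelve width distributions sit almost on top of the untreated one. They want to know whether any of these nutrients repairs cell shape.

Before you answer, ask what was inside every one of those cells. Lifeact binds actin, alters its dynamics, and can partly correct a mutant's shape by itself. Your controls may already be partly rescued, leaving a nutrient little to fix. Measuring bright-field outlines doesn't remove that bias, and neither does counting more cells.

So run wild type and mutant, each with and without the reporter, each with and without nutrient. Look first at the untreated mutants. Are the tagged ones slimmer? Then, for each biological replicate, take untreated width minus treated width. That is rescue. Subtract tagged rescue from untagged rescue to estimate masking, and give a confidence interval across replicates. If the reporter shifts the baseline or the response, trust the untagged cells and view actin with phalloidin.

If those cells don't respond either, delete an enzyme that degrades the nutrient and repeat, including untreated double mutants. Stronger rescue suggests that the intact molecule acts.

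The evidence for masking comes from just one mutant, so let your own comparison decide.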